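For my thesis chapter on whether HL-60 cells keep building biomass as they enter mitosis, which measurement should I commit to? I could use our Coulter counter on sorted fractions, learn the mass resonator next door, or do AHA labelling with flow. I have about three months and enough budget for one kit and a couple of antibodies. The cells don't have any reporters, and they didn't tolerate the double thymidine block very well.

I'd commit to AHA labelling with flow, using phospho-histone H3 (Ser10) and a DNA stain to identify mitotic cells. It needs no synchronisation or reporters and fits three months. It measures protein synthesis rather than net biomass, so frame the chapter accordingly.

Start with 30 minutes in methionine-free medium with dialysed serum, then pulse with 50 to 100 µM AHA for 10 to 15 minutes. Fix, permeabilise, click and then stain, avoiding PE conjugates before the copper step. Compare pH3-positive cells with pH3-negative 4N cells, gating out doublets carefully. Mitotic cells will be only a few percent, so collect about 200,000 events in each of three independent experiments, with no-AHA and cycloheximide controls.

Keep the pulse short, because early mitotic cells acquire some label during G2. Spend your second antibody on cyclin A2, which disappears during prometaphase and so separates early from later mitosis. If you haven't ordered yet, consider an OPP kit, which avoids methionine starvation.

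The resonator is better if your claim must concern mass itself, but learning it and timing mitotic entry without reporters is risky on your schedule. If the neighbours will run it for you, a few traces through division would strengthen the chapter. Any rise above the G2 rate in early mitosis could reflect solutes taken up during swelling, even if AHA labelling rises too. This may not apply to HL-60, so before calling it biosynthesis, remeasure with swelling inhibited (try 10 µM EIPA), checking that swelling is suppressed while translation and G2 growth are unchanged. I'd skip the Coulter counter, because mitotic swelling raises volume without requiring biosynthesis.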